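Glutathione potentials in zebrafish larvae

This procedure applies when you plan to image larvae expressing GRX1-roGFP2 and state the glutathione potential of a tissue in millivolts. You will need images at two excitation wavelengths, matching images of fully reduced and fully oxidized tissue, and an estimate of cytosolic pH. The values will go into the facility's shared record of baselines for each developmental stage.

1. Do not default to free roGFP2's −280 mV midpoint. The purified fusion titrates roughly 10 mV lower, so baselines could come out that much too oxidizing.
2. Titrate your exact construct beside free roGFP2 in degassed DTT redox buffers (pH 7.0, 2–3 hours), and convert with its fitted midpoint. The shift could be an assay bias, and is not established in larvae.
3. Record the midpoint and pH, so others can recalculate.
4. Without a titration, enter −290 mV and allow about 10 mV of additional uncertainty.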